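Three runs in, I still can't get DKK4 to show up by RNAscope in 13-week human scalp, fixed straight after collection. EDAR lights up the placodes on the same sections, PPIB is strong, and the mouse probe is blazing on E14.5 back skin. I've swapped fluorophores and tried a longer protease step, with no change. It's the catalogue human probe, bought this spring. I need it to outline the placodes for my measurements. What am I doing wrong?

Probably nothing. DKK4 is abundant in mouse placodes but essentially undetectable by RNAscope in uncultured human fetal skin, so it is very unlikely to give you an outline. Strong PPIB and EDAR show that your tissue and protocol work, so I'd stop adjusting them.

For your measurements, I'd switch to EDAR now, which may let you use the images you already have. Set the boundary at a fixed rule, such as halfway between the placode peak and neighbouring basal epidermis, and check it against the crowded, elongated nuclei in DAPI. Measure the widest profile across serial sections, because glancing cuts underestimate diameter. If the edge is too diffuse, add P-cadherin immunostaining for cell outlines. SHH helps confirm identity but marks a smaller domain.

If you are comparing sizes with mouse, use Edar there too, so that a marker difference doesn't masquerade as a species difference.

If you want to report the DKK4 negative, check two things first.

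1. Trace or brief expression remains possible. Look for DKK4 in EDAR-positive cells in published human fetal skin data, and inspect your youngest, flattest placodes at 40x or 63x. An RT-PCR band won't predict staining, since PCR picks up transcripts too scarce to see in sections.
2. None of your controls tests the human probe itself. Check the species and channel on the tube, and remember that C2 and C3 concentrates need diluting 1:50 and their matching HRP step. If it fails on a known positive, ask ACD for a replacement.

The quickest decisive test is one run with a human positive control beside your scalp. WNT stimulation induces DKK4, so culture fresh fetal skin for 20 to 24 hours with 250 ng/mL WNT3A plus 500 ng/mL RSPO2, or try about 5 to 10 µM CHIR99021. Include a vehicle control, since culture alone can give weak signal. Confirm induction by qPCR on half, and fix the rest. Alternatively, use a pellet of cells transfected with human DKK4, making sure the construct covers the probe's target region. If the control stains and your scalp stays blank, report DKK4 as below detection, while two blanks point to the probe.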